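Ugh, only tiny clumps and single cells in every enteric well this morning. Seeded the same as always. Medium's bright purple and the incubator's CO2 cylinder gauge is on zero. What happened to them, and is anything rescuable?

The CO2 almost certainly ran out, and the medium went alkaline. Without CO2, bicarbonate medium can climb above pH 8, which turns phenol red purple and stresses or kills cells, so they aggregate poorly. Some may be rescuable, depending on how long they sat like that, but I wouldn't use this run for size measurements or comparisons.

Change the cylinder and confirm that CO2 recovers, or move to another incubator. Warn anyone sharing yours. Then mix a sample from one well with trypan blue. Bright, smooth cells that exclude dye are encouraging, whereas dark, granular cells and lots of debris mean there's little to save.

If roughly half or more are alive, it's worth trying. Collect them gently, spin at about 200 to 300 g for five minutes and resuspend in fresh, warm medium of the normal colour, which corrects the pH faster than waiting for it to re-gas. Pool wells of the same condition to restore your usual live cell density, skip any further protease, and put them back to aggregate. If there's no CO2 available anywhere, warm L-15 with your usual supplements will hold them in air for several hours.

Look again after four to six hours and tomorrow morning. Compact, bright, growing clusters mean some have recovered, and they'd be fine for antibody tests or practice, labelled as pH stressed. If most cells are already blue, or nothing has compacted by tomorrow, discard them. Either way, line up the next embryos today so the rescue attempt doesn't cost you time.

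Before the next prep, leave a dish of medium in the incubator for a few hours and check that it stays red-orange. If the cylinder emptied sooner than expected, brush soapy water over the connections to find any leak, or the new one will go the same way.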